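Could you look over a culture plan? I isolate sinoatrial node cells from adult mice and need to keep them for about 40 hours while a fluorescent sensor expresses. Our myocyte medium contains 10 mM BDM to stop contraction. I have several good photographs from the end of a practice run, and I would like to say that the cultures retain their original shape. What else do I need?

Switch to 20 µM (S)-nitro-blebbistatin, which maintains both length and spindle fraction. In BDM, expect shortening and rounding by 40 hours, just as without an uncoupler, although a few cells will still photograph beautifully. Ordinary blebbistatin at about 6.5 µM maintains length but loses some spindles.

Results differ between labs, so check by dividing each isolation among these three drugs and drug-free medium. Photograph random, wide fields at 0 and 40 hours. Report midline length alongside spindle percentage, which is 100 × elongated cells / all cells, rounded ones included.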